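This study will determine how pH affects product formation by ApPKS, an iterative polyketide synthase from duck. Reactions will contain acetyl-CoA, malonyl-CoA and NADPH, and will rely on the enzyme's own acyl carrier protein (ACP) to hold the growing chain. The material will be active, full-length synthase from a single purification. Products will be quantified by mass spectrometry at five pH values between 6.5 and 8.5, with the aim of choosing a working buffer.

**Choice of assay.** Carrier choice becomes a problem when ApPKS is divided into separate domains. Its detached ACP is loaded yet gives no detectable condensation product with the ketosynthase, the domain that forms the carbon-carbon bond, whereas *E. coli* ACP gives product. That is the reason to compare both carriers when first assaying a split synthase. Here the ACP remains part of an active, complete enzyme. Whatever stops the separated system from giving product is not stopping this one, so the ordinary assay applies.

**Procedure and analysis.**

1. Prepare the five buffers at matched ionic strength, and set their pH at the reaction temperature. Where the buffer species changes, run both species at one shared pH to distinguish buffer effects from pH effects.
2. Hold enzyme, acetyl-CoA, malonyl-CoA and NADPH concentrations constant. Assemble three independent reactions per condition, along with the usual blanks lacking enzyme or malonyl-CoA.
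3. Start the reactions with malonyl-CoA, and quench equal aliquots at zero and at least four later times.
4. Add the same amount of internal standard to every aliquot. Release bound product with base, acidify all samples to the same pH, and extract them identically so that recovery does not depend on the reaction buffer.
5. Inject samples in random order. Divide each product peak area by the internal standard area, subtract the blank, and convert to concentration using a calibration curve.
6. Fit product concentration against time over the linear interval. Divide the slope by enzyme concentration to obtain the rate per enzyme.
7. Plot the individual rates and their means against pH. Report the spread as assay variation within one preparation.

**Decision.** The study will use the full-length enzyme with its built-in carrier, and will adopt the buffer giving the highest rate that stays steady throughout the intended assay time.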